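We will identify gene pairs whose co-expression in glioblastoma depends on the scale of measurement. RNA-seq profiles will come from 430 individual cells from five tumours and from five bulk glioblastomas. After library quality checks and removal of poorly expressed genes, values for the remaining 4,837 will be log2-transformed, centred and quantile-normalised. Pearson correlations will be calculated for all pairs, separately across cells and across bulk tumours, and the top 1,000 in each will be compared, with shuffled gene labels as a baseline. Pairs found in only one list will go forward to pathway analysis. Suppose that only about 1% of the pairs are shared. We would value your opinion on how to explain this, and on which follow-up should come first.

A Pearson correlation across five tumours rests on five points, so nearly perfect values arise easily by chance. Your 4,837 genes form about 11.7 million pairs. Even if all were independent and normally distributed, roughly 7,000 pairs would exceed r = 0.99, enough to fill the bulk list several times over. Correlations across 430 cells are more precise, although they too represent only five patients.

An overlap of 1% is therefore unsurprising even if co-expression is identical at both scales. Shuffling gene labels does not resolve this, because it gives the overlap between unrelated lists, about 0.1 pair. Your ten shared pairs would exceed that, but the comparison cannot show how much agreement to expect from identical biology.

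The first follow-up should be to repeat the bulk analysis in a large cohort, such as TCGA glioblastoma, and measure split-half reproducibility within each data type, splitting by patient. Only disagreement between scales beyond that within each would suggest scale dependence. Pathway analysis should wait, since the present list-specific pairs would largely reflect sampling noise.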